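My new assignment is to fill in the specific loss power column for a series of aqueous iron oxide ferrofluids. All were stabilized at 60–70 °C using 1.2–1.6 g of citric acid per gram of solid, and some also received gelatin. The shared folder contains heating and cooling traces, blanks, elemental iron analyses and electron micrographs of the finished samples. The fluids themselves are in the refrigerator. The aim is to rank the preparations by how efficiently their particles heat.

That much citric acid, at that temperature, can etch particles as well as coat them. Often about half the iron is left as complexes or ultrasmall paramagnetic pieces, and with gelatin it can be most of it. Elemental analysis includes this nearly heatless iron, so a ranking based on it might mostly reflect how much oxide survived. Those proportions rest on limited evidence and vary with preparation. I have to measure the magnetic content of every bottle.

Each fluid gets a sealed aliquot of known volume V, frozen at about 250 K, and a magnetization curve out to roughly 5 T. Once the water and holder signals are removed, a straight line through the high-field points gives the spontaneous moment, m₀, as its zero-field intercept. Taking the topmost point would let the paramagnetic iron back in.

The micrographs tell me which bare-core specific magnetization, σ, to adopt. Around 50 A·m²/kg fits 7–8 nm cores. Bulk figures of 76–92 would flatter the particles, and any coated-powder figure needs correcting for coating mass. Working in SI, c = m₀/(σV) gives magnetic oxide in kg/m³, numerically mg/mL.

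From the traces I get power as sample heat capacity times warming rate, allowing for background heating and losses. The column entry is that power over the grams of magnetic oxide heated, found from c times the heated volume.

To test all this, I will compute F = 0.70c/(total iron concentration). Unless the same particles dispersed without citrate give F close to one, my σ or calibrations need another look. Bottles with low F ought to show a rising high-field line and a field-cooled upturn at low temperature.

The table also needs σ, F, field amplitude and frequency. Each entry scales directly with σ, so its uncertainty goes into the error bars before I rank anything.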